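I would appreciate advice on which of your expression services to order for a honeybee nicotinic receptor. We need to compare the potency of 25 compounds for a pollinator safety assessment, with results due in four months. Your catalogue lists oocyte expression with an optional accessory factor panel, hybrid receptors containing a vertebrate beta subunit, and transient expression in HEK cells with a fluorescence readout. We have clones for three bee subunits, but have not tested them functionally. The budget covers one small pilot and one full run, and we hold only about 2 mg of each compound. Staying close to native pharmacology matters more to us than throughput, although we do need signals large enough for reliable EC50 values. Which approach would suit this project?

We recommend oocyte expression with the accessory factor panel. It keeps the binding sites entirely bee-derived, and RIC-3, UNC-50 and especially TMX3 have made it possible to record honeybee receptors without a vertebrate subunit.

The main uncertainty is whether your three subunits form a receptor, so please send their identities with your order. Bee alpha1, alpha8 and beta1 are a good starting combination. If you lack beta1, have it synthesised now, because it contributes to the neonicotinoid binding site.

Use the pilot to compare all three subunits with the plausible alpha/beta pairs, each with the accessory factors, and include one hybrid so that your fallback is already tested. We would record two to five days after injection, in two oocyte batches. Reproducible acetylcholine responses of about 100 nA or more, with EC50 values agreeing within roughly twofold, would justify proceeding. Include imidacloprid as a reference, since partial agonists give smaller currents and are the harder test of signal size.

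Allow a month for the pilot, two for the full run and one for repeats and reporting. Aim for seven or eight concentrations on at least five oocytes per compound, normalised to acetylcholine. Test apparently inactive compounds together with acetylcholine too, or you will miss antagonists. At a molecular weight of 300, 2 mg makes about 65 mL at 100 µM, which is enough with small application volumes. Keep frozen DMSO aliquots and hold final DMSO at about 0.1 percent.

Choose the hybrid only if the bee receptor currents are too small. It often expresses more readily, but the vertebrate subunit forms part of the binding site and can change both potency and rank order. HEK fluorescence is better suited to hundreds of compounds on a receptor already known to express. Whichever you use, the results describe one receptor subtype, so low potency alone will not establish safety for bees.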